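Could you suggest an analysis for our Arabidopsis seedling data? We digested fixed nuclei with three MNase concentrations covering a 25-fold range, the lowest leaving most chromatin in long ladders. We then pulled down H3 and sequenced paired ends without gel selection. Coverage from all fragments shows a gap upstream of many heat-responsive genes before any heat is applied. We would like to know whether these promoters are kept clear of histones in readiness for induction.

Don't call those gaps empty yet. A fragile nucleosome would be cut internally even at your lowest dose, and its few short fragments would be drowned out in total coverage.

Start by extracting that dose's fragments below about 140 bp and scaling them to counts per million of that subset alone. This matters most. Scale the 140–200 bp class separately, and repeat for the other doses.

Call peaks on the low-dose short track, requiring at least five fragments. Retain those that avoid ordinary nucleosomes, mapped from the pooled longer class, or show at least fourfold more short than long signal at that dose.

Next, regress log2(short signal + pseudocount) on log2(concentration), using the median of sample medians as pseudocount, and correct the slopes for GC content. A strongly negative slope within 200 bp upstream of a gene supports an unstable histone-containing particle there.

Support for this approach comes mainly from flies and yeast, so check in your seedlings that the short-fragment peak sits inside the gap and recedes with digestion. Where nothing appears, shallow sequencing may be responsible.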